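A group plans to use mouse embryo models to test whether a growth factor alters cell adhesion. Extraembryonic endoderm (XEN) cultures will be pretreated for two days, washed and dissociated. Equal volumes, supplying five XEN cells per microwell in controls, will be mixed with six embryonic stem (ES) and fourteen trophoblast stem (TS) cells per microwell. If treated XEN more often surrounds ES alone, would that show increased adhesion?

Equal volumes leave the number of one competitor free to change while the thing competed for stays constant. A more numerous competitor takes a greater share without binding any better. Rapid test strips offer a comparison: adding more of the very same detector antibody can dim the line, probably because it occupies sites that the capture antibody needs.

Here XEN is the detector, ES the target and TS the displaced binder. If the factor increases XEN proliferation, the treated suspension will deliver more cells, and an effect on growth could be published as an effect on adhesion.

The result would not establish the claim. Even untreated XEN binds ES more strongly than TS does, and doubling it from five to ten cells can suffice to wrap ES and exclude TS. Because laboratories report differing outcomes, the group should test this in its own lines. It should count viable cells after pretreatment, then seed both treated and control XEN at five and at ten per microwell. All lineages should be stained on days 1 and 3. A difference that persists at matched numbers would justify comparing XEN–ES contact angles in doublets after an hour together.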